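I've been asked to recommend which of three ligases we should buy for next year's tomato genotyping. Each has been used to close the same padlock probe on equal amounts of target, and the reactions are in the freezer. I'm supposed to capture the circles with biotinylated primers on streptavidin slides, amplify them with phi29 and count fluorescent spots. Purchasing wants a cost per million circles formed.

That cost is only meaningful if a spot stands for a circle. With ordinary buffer on these slides, I'd get sprawling, faint products, some invisible and some chopped into several detections. I could end up charging those errors to the ligases.

So I need 15% PEG 4000 present during amplification, which means 15 µl of 50% stock per 50 µl, for two hours at 37 °C. That should make each bound circle a single bright, round object. I won't order compaction oligonucleotides, since they would leave me with far fewer spots. Our slides may differ from the one type behind that optimum, so I'll first look at count, brightness and roundness at 0, 10, 15 and 20%.

Next I'll scale mean field counts by well area over field area. Digital PCR across the junction will give me input minus unbound circles, and the two totals should nearly agree. I'll dilute anything crowded.

Finally, I'll correct for dilution and the measured capture fraction, probably around half. Only then can I divide each reaction's cost by its millions of circles.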